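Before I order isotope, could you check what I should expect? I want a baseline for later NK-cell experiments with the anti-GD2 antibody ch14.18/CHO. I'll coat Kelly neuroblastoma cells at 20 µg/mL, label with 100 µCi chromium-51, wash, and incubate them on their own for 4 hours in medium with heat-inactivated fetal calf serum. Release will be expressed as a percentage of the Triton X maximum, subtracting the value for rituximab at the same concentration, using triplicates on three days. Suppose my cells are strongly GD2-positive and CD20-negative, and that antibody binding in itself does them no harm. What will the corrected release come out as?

Chromium escapes when membranes fail, so I am looking for anything that would damage ch14.18-coated cells more than the rituximab controls. There are no effector cells, and binding itself is assumed harmless.

The serum is my first candidate, because densely bound IgG1 can activate complement and only ch14.18 will coat these cells. However, fetal calf serum is a weak complement source to begin with, standard heat inactivation disables essential components, and the medium dilutes what remains. Lysis needs the whole cascade to work, so trace residual activity is very unlikely to produce even a few percentage points of release.

Next I consider what comes with the antibodies. Rituximab's formulation contains polysorbate, but dilution to 20 µg/mL leaves roughly 0.0001%, far below a lytic concentration, and washing lowers it further. The same dilution and washing apply to the ch14.18 excipients.

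Then there is the labeling and handling. Chromate, centrifugation and pipetting can make neuroblastoma cells leaky, and I would roughly expect 10 to 25% spontaneous release over four hours. Both arms get the same treatment, so this subtracts out. Any difference in label uptake or cell recovery is handled by giving each coated preparation its own Triton maximum.

I expect a corrected release of about 0%, within a few percentage points either way, and small negative values would be ordinary scatter. Both antibodies should sit at the spontaneous release level, which is a suitable baseline for your NK-cell experiments.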